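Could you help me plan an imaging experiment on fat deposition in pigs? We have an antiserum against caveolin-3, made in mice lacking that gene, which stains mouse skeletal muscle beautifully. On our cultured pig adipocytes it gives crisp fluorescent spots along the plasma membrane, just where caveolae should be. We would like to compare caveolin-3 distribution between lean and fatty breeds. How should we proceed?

You have moved from muscle, where caveolin-3 is abundant, to fat cells, which are rich in caveolin-1. Both occupy caveolae, so your spots may well be caveolin-1. The immunized mice could have made antibodies recognizing it despite expressing it themselves.

Before comparing breeds, blot your adipocytes beside pig muscle for all three caveolins, calibrating with purified proteins. If caveolin-3 is undetectable, choose cells that express it. Otherwise, stain after separate, verified knockdowns of caveolin-3 and caveolin-1, and attribute the spots to caveolin-3 only if its removal abolishes them.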